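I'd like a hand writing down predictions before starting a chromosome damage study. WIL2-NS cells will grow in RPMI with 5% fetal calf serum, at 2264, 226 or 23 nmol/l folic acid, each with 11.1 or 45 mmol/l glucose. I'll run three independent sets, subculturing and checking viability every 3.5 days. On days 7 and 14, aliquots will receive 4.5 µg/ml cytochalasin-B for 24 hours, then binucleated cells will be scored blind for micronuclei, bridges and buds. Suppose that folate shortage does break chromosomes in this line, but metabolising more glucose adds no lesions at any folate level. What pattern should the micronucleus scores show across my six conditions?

Expect micronucleus frequency to rise as folic acid falls, with the two glucose concentrations giving about the same score at each folate level. Your six conditions should form three pairs: lowest at 2264 nmol/l, similar or modestly higher at 226, and clearly highest at 23. That is a folate effect with no glucose effect and no interaction.

Folate shortage limits thymidylate synthesis, so uracil enters DNA, and its repair produces breaks whose fragments become micronuclei. The response needn't be evenly spaced, because 226 nmol/l may still meet most of the cells' needs. The deficit should be visible by day 7 and persist or grow by day 14. Low folate will also slow division, but scoring only binucleated cells largely allows for this.

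High glucose could in principle act osmotically, apart from its metabolism. However, the extra 34 mmol/l raises osmolality by only about 12%, to roughly 320 mOsm/kg. Osmotic chromosome damage generally takes much larger increases, so I would still predict overlapping glucose curves.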